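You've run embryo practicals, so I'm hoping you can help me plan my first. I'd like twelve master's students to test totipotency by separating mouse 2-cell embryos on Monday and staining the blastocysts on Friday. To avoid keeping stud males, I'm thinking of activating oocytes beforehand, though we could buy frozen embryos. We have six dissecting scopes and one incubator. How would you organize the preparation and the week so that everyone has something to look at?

I'd buy frozen 2-cell embryos. They need no studs and make timing easier, whereas parthenotes add an activation step and cannot develop to term, which muddies a lesson on totipotency. Order about 150, allowing ten per student pair plus controls, losses and a full rehearsal. Keep the rehearsal's fixed blastocysts as spares.

- On Sunday, equilibrate KSOM drops under oil at 37°C in 5% CO2.
- On Monday, thaw two hours before class. Working two per scope, students remove zonas in acid Tyrode's, rinse as soon as they dissolve, and pipette the blastomeres apart in calcium- and magnesium-free medium. Culture halves singly so they cannot reaggregate, tracking twins and keeping intact controls. Split some extras yourself.
- On Tuesday and Wednesday, score briefly, one dish at a time, to keep the incubator stable.
- On Thursday, fix in 4% paraformaldehyde for 15 minutes, since blastocysts may collapse by Friday. Permeabilize, block and leave in CDX2 and SOX2 antibodies overnight.
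- On Friday, add secondaries and DAPI, then count on a fluorescence microscope, ideally a confocal booked well ahead.

Have students practice pipetting with beads first, because transfers cause many of the losses. Expect small blastocysts, some with few inner cells, and explain that these show lineage potential, while proving totipotency takes live births.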